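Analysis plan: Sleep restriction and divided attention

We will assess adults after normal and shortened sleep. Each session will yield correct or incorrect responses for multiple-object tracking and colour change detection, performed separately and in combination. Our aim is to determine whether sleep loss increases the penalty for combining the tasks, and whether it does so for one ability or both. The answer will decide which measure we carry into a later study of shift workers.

Costs will be estimated only from trials in which the tasks run over the same interval. Embedding tracking within colour retention could divert its cost onto memory, even after calibration, and make a general sleep effect look specific to memory.

Colours and target cues will therefore share a 1.2-second display. After several seconds of motion with the discs whitened, both probes will appear together. A single randomly assigned question will be revealed only afterwards. Baseline blocks will use identical displays.

Each task will be calibrated to 70% correct when participants are rested. We will obtain about 250 responses per task, load and sleep condition. For each person and sleep condition, a logistic regression will include task, load and their interaction. Cost will equal logit(single accuracy) minus logit(dual accuracy), with logit(p) = ln[p/(1−p)]. The outcome will be each cost after short sleep minus that after normal sleep.

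We will check baselines for ceiling and floor effects. Because prior support is sparse, we will report individual directions. We will not attribute mutual costs specifically to storage.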